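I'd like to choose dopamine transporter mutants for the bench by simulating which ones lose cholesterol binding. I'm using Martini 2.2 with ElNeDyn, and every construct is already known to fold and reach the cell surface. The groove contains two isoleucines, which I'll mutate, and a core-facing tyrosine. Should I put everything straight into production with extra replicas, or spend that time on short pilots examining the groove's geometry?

Misfolding would be the first worry, but you have excluded it. Your ranking, though, rests on local details that the model doesn't hold in place. When such details go wrong systematically, repetition only makes the wrong answer more precise.

With springs on the backbone alone, the tyrosine can flip into the membrane while the fold looks perfect. If it obstructs even the wild-type groove, there is little binding left to lose, and you could discard your best mutants.

Take the pilots. Run a few microseconds per construct, comparing each bulky side chain's orientation with the atomistic structure. Where a residue flips but stays inward atomistically, restrain an internal distance or dihedral, restart correctly oriented, and keep the restraint throughout production. Treat the constructs consistently, but check the mutants atomistically too, since a substitution could really free the ring, and that motion should be left alone.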